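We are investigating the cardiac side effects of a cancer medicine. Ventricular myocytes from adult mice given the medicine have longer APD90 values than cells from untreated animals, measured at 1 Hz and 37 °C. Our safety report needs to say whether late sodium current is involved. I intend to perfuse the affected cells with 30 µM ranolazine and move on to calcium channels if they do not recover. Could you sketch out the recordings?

Use 10 µM eleclazine for the deciding experiment. Ranolazine at 30 µM can itself prolong mouse APD90 while inhibiting late current, so a lack of recovery would not clear that current. The near absence of IKr offers no protection, because other, unidentified targets are presumably involved.

Give eleclazine or time-matched vehicle to cells from both sets of mice. Express each response as 100 × (APD90 after − APD90 before)/APD90 before, and examine APD90 − APD25 for changes late in repolarization. Expect control cells to shorten too. Shortening supports a role for late current, but does not prove that your medicine increased it.

For that question, compare the current between groups, and confirm its block by eleclazine. Every ten seconds, pulse from −120 to −20 mV for one second. Subtract the trace obtained with N-methyl-D-glucamine replacing external sodium, then divide the 350–800 ms integral by capacitance.

These expectations rest on little data, so try a few cells first, and restrict the report's conclusion to mouse myocytes.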